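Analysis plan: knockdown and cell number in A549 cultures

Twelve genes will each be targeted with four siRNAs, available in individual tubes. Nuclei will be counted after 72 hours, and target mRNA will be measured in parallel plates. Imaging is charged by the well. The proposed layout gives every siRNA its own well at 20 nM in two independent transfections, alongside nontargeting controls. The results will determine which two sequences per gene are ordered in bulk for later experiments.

Separate wells can be wasteful when a screen needs only a gene ranking, since duplicate pools may score genes as reproducibly with a quarter of the wells. Experience with that varies among laboratories, so it would need a local comparison of formats. Here, however, we are choosing between sequences, and a pool would conceal which ones work. We will therefore retain the proposed layout. Counts and mRNA levels will be normalized to same-plate controls and averaged across transfections for each siRNA. We will select two sequences with strong knockdown and concordant effects on cell number.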